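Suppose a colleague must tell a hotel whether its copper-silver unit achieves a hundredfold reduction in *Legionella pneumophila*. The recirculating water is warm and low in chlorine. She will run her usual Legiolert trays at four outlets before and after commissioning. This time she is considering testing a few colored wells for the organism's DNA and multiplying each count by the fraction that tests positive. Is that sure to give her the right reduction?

No. Testing wells exposes false positives, but it does not produce a corrected concentration. A handful of wells gives a rough fraction, the most probable number is not proportional to the well count, and a saturated tray has no finite estimate to scale.

She should still test the wells. Otherwise, false positives could keep one outlet's trays saturated and make effective treatment look useless, even while another outlet reads truly. That behavior is known from a single port on a PVC loop dosed with copper and silver. How often it happens is unknown, so it is a risk to check at this hotel.

First, she should hold the baseline trays from all four outlets, since none validates another. She should also hold the final trays, which decide the verdict, and any saturated or surprising ones in between.

Next, she should draw five to ten positive wells at random from each for *L. pneumophila* qPCR, including an aliquot spiked with the organism. A failed spike means diluting or purifying the contents and trying again.

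An independent comparison is worth the labor here, starting at baseline. She should collect 1 L per outlet and concentrate 850 mL on a 0.45 µm filter for qPCR and culture on buffered charcoal yeast extract agar. Portions are plated with and without treatment at 50°C for 30 minutes, then incubated at 36°C for 5 days. Full trays alongside plates lacking *L. pneumophila* indicate interference. The qPCR cannot measure killing, because it detects dead cells too.

Urgent protection of vulnerable guests must not wait, and failed wells do not clear an outlet. She should calculate reductions from unscaled, in-range counts wherever wells consistently confirm. Wherever they fail with a working spike, she should keep confirming and judge the unit from plates and confirmed results.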